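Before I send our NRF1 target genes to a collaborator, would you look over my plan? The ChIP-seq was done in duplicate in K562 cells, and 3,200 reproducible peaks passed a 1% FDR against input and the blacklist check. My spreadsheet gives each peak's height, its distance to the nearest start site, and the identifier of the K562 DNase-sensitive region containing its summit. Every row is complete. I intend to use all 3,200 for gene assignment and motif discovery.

Most people would start by assigning genes from the whole significant list, and here that is right. It goes wrong when a factor that binds open DNA has many calls in closed chromatin. Those calls are mostly distal and tend not to validate, so one normally removes them using a DNase map. Your spreadsheet already places every summit inside a sensitive region, which leaves nothing to remove. Go ahead with all 3,200, link them to candidate genes, and look for motifs in promoter and distal sites separately.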